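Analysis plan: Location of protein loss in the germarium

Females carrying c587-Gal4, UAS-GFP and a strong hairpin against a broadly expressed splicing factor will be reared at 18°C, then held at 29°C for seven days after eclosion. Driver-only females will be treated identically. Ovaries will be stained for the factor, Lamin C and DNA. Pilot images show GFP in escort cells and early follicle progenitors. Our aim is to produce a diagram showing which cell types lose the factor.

These images arise from two processes with different thresholds: Gal4 activity too low to show GFP can still drive silencing. We will therefore provisionally shade cap cells as depleted alongside escort and early follicle cells, despite the cool rearing. Because support for this expectation is qualitative and covers few targets, staining will decide the final diagram. We will identify cap cells by Lamin C and position, then divide each cell type's background-subtracted target intensity by that of the same type in controls. Germ cells will provide the staining reference.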